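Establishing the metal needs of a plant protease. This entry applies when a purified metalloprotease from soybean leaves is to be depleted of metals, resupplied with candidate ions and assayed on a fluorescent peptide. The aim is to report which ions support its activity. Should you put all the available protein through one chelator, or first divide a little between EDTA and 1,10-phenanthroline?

Recovery after metal removal can depend on the chelator that did the removing. The isolated ColT peptidase domain, for instance, regains FALGPA cleavage with zinc plus calcium after overnight EDTA, but not after phenanthroline. Findings differ across labs, so treat this as a risk for the soybean enzyme and try both.

1. Incubate small aliquots with each chelator and with none, in matching solvent. With only one chelator, a failed rescue could make a necessary metal look irrelevant.
2. Desalt them identically, because remaining chelator can bind the ions you add.
3. Keep part of each without metal. Considerable activity may survive, and recovery must be judged from that level.
4. Supply candidate ions singly and together, since a pair may succeed where each alone does little.
5. Include the same ions in the assay to avoid diluting them away. Normalize to unstripped enzyme given the full mixture, so that all samples share one scale.
6. Continue with either chelator if both permit recovery. If one alone does, base the metal assignment on that one.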